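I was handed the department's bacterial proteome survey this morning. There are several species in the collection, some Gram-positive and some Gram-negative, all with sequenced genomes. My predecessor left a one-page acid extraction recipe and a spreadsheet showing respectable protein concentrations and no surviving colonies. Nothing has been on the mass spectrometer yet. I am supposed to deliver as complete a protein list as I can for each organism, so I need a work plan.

The spreadsheet cannot tell me whether these extracts will give deep coverage. Neat trifluoroacetic acid (TFA) works well for *E. coli* and *Bacillus*, but in *Staphylococcus aureus* it can kill everything, return normal-looking protein yields and still give only about a third of bead-beating's peptides. That figure has a slim basis, so I need peptide counts for each of my organisms.

First, I will divide one culture per organism into six pellets of about 2 OD units.

Three get 50 µL of TFA for 5 minutes at 55 °C, followed by 450 µL of 2 M Tris base.

The others get 500 µL of 2% SDS and 10 minutes at 95 °C. I will beat them with 0.1 mm silica beads at 6.5 m/s for three 45-second cycles, resting 90 seconds between cycles, and collect the supernatant after 5 minutes at 10,000 × g. Inactivation needs its own check, since spores can survive beating.

Next, I will bind 20 µg of each extract's protein to 150 µg of magnetic SP3 beads in 70% ethanol, washing three times with 80% ethanol and once with acetonitrile. Reduction and alkylation follow, then 1:50 trypsin overnight at 37 °C.

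The comparison must be fair, so peptide loads and acquisition will be identical. Match-between-runs stays off, or good runs could fill the holes in bad ones.

Finally, I will tabulate fully cleaved peptides, quantitative precision and the number of proteins with at least two peptides divided by protein-coding genes. Coverage of 35–55% is common, but the paired result decides. TFA wins wherever it keeps up, and everything else gets bead-beaten.

I won't assume hotter acid fixes a shortfall, because exceeding 2 minutes at 85 °C causes substantial hydrolysis. Any altered conditions need an unspecific search showing that about 94% or more of peptides remain tryptic.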